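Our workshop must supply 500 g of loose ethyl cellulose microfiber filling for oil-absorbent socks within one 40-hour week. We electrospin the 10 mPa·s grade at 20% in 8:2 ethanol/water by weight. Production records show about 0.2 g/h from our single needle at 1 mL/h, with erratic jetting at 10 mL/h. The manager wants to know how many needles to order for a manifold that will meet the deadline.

Each needle delivers Qcy grams per hour, where Q is feed rate, c is polymer mass per solution volume, and y is the collected fraction. Making mass M in time T therefore takes N = M/(QcyT) needles. Present output implies 63.

That answer assumes Q cannot pass the erratic range. Yet slow feeding lets the tip dry, and much faster feeding probably prevents this, while ethanol loss may solidify the jet early. At 100–150 mL/h, the cone can sit inside the needle and steadily produce porous fibers with better uniformity and no beads.

Taking Q = 150 mL/h, c near 0.2 g/mL, and y near 0.8 gives roughly 25 g/h. One needle could then finish in about 20 hours, and weaker mats matter little for filling.

This estimate comes from a single setup, so measure before ordering. Spin downward in a hood onto a grounded collector at 30, 60, 100, and 150 mL/h, persisting through sputtering and watching for pump stalls. Vacuum-dry and weigh ten-minute collections, inspect them by electron microscopy, and calculate N from the fastest reproducibly good run.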